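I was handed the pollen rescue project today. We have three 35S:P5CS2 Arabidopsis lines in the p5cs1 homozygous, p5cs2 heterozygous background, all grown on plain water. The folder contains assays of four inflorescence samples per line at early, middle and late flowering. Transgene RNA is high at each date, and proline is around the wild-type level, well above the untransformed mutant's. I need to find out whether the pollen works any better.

My first question is whether these flowers actually have the extra proline. A 35S-driven P5CS transgene can work well in rosettes and then go quiet around flowering, which would make a failed rescue meaningless. That is when watering with 100 mM NaCl twice weekly from the onset of flowering is worthwhile, because it can bring floral proline back.

But these assays were done on inflorescences, and both RNA and proline hold up through late flowering. There is nothing for salt to restore, so I'll stay with plain water.

I'll grow the lines beside wild type and the untransformed mutant, count aberrant grains, and put their pollen on wild-type pistils. Genotyping the offspring will give me p5cs2 transmission, which should be almost nil without rescue and about half with full rescue.

If the pollen stays defective, I can say that restoring floral proline with this construct was insufficient. The proline might never reach the grains, so I'd want a tapetum driver and a pollen-specific positive control before claiming anything broader.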